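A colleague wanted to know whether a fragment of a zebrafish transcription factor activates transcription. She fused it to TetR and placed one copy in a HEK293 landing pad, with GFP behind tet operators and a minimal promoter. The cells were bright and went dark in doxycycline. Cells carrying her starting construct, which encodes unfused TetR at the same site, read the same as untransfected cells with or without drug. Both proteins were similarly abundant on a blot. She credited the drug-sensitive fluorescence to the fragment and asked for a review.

Her reading is correct. Doxycycline releases the entire fusion from DNA, so the signal it removes includes anything that TetR contributes by itself. That becomes a problem where unfused TetR drives the reporter, as it can in *Plasmodium berghei*. There, even an inert fragment can appear to be a drug-regulated activator.

The deciding fact here is that her starting construct is dark. It occupies the same site and makes a similar amount of protein, yet adds nothing to autofluorescence. TetR therefore supplies no detectable signal that could be wrongly assigned to the fragment.

She should finish the analysis as planned. For each independent experiment, she can subtract the mean fluorescence of treated fusion cells from that of untreated ones, then report the average difference with its confidence interval. Because treated cells and unfused TetR cells both sit at background, this also gives the excess over TetR alone. She should avoid dividing by the background-corrected TetR value, which is nearly zero. No further construct is needed to say that the fragment activates this reporter in these cells.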